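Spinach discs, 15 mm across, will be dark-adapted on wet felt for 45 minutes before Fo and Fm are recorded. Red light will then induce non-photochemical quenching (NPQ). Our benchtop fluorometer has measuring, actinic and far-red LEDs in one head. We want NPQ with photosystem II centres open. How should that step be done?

The natural choice, reopening centres with far-red, makes one device both prepare the sample and measure it. The first task can disturb the second, distorting any small departure from a baseline taken without it.

Some fluorometers emit more measuring light while their far-red is on. If yours does, Fo′ will be overstated and quenching missed, so build in a test:

1. At working settings, toggle far-red on an inert fluorescent standard to obtain g = on/off. Check a non-fluorescent blank for offsets.
2. Read each disc's Fo′ during ten seconds of far-red. Divide all far-red readings by g.
3. Subtract photosystem I fluorescence throughout, and calculate (Fo/Fo′ − 1) × Fm/Fo.
4. During recovery, with centres reopened, record F′ and then Fm′ within a second, every 30 seconds for five minutes.
5. Regress Fm/F′ − 1 on Fm/Fm′ − 1 per disc. The slope should match your open-to-closed NPQ ratio.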